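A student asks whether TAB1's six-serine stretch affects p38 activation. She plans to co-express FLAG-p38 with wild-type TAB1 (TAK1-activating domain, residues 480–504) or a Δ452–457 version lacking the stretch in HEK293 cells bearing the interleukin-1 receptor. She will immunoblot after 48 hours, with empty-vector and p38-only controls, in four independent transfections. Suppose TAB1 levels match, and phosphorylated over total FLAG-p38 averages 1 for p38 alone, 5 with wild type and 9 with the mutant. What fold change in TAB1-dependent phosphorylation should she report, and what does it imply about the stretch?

She should report a twofold increase in TAB1-dependent phosphorylation, which implies that the serine stretch normally restrains TAB1's ability to activate p38.

The p38-only value is the phosphorylation that occurs without added TAB1, so it is subtracted first. Wild type contributes 5 − 1 = 4 and the mutant contributes 9 − 1 = 8, giving 8/4 = 2. The uncorrected ratio of 1.8 describes the total signal, including that baseline. She should calculate the corrected ratio for each of the four transfections and report its spread.

A deletion could in principle misfold the nearby TAK1-activating domain, but that would be expected to weaken activation, and this mutant is more active at the same protein level. The six residues also lie more than 20 residues upstream of the domain, in a serine-rich segment likely to be flexible. Damage to the domain is therefore a poor explanation for the result. In these cells, the stretch acts as a negative regulatory element, and removing it doubles the p38 phosphorylation that TAB1 produces.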